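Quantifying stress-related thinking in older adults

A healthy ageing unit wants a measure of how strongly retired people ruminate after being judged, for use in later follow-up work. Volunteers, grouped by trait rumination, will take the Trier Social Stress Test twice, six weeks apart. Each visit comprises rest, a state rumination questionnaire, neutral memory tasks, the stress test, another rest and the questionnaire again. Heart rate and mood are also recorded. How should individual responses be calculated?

Begin with the order of events. Call rumination after the first rest R, immediately before stress J, and after the final rest P. The planned difference contains two changes:

P − R = (J − R) + (P − J).

Only the last term spans the stressor. Scores can sink during the preliminary tasks, so a zero or negative total may conceal a rise.

This matters especially when interpreting a second exposure. Reliable increases over R can shrink from around two fifths of high ruminators to almost nobody, and about a third may end reliably below R. Heart rate, perceived stress and negative mood can still climb, so they cannot verify that rumination was induced.

First, therefore, measure J. Keep R too, and match the two rests, because R and P both follow rest whereas J does not.

Second, derive the noise in a difference. With baseline standard deviation SD and scale reliability r, one rating has error variance SD² × (1 − r). Subtracting ratings with independent errors doubles that variance, giving the standard error E = SD × √(2 × (1 − r)).

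Third, calculate (P − R) / E and (P − J) / E for everyone, holding E constant across visits.

Fourth, within each visit and trait group, count increases above 1.96, decreases below −1.96 and unchanged cases. Error alone places about 2.5% in each tail.

Fifth, plot raw scores by visit. A higher R on return would suggest that anticipation contributes to decreases.

Finally, read both comparisons together. A rise over J alone suggests that the early baseline hid a response. If increases are near chance and the mean does not rise against either baseline, that visit says little about induced rumination.

These expectations come mainly from young women in one laboratory, and the preliminary fall is unconfirmed for second visits alone. Pilot both exposures in older adults before adopting the measure.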